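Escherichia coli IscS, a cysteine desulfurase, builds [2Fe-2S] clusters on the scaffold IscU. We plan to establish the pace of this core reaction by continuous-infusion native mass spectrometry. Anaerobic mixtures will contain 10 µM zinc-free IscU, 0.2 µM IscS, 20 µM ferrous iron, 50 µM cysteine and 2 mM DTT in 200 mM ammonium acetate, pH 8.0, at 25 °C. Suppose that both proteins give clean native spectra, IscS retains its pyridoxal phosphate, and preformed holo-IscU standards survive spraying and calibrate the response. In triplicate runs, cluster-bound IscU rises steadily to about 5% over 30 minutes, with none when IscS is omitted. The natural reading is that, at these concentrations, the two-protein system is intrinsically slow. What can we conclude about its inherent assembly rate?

Five percent of 10 µM is 0.5 µM cluster, so each IscS has delivered about five sulfurs into product in half an hour. That is slow, and it hardly dents the iron or cysteine supply. Zinc inhibition and cofactor loss are covered, the standards argue against losing clusters in the spray, and the omission control shows that IscS is needed.

But those standards were already assembled, so they tell us nothing about whether this solution lets assembly proceed normally. DTT supplies electrons, yet it also binds iron and can strip persulfide from IscS as free sulfide. The rate is therefore conditional on DTT, although some reductant has to be part of this reaction. The emitter can drive oxidation too. A hundredfold excess of DTT over iron should cushion that, though it may not protect the tip.

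Then there's the ammonium acetate, which was chosen for its volatility but is also the reaction medium. Acetate is a weak iron ligand, but here it outnumbers iron ten thousand to one. At pH 8 we also have roughly 10 mM free ammonia, and the buffering is modest. Iron loading, sulfur transfer or the productive contact between the proteins could all be altered while both still give beautiful spectra. I can't say that this medium inhibits assembly, but nothing here excludes it, and a steady, reproducible rise is just what an inhibited reaction would give too.

So we have a net accumulation rate of about 0.017 µM per minute under these infusion conditions, and the inherent rate remains undetermined. Before calling the system slow, I'd follow cluster formation by anaerobic circular dichroism in a long-path cell, comparing ammonium acetate with a conventional buffer such as HEPES with salt, at matched pH, ionic strength, temperature and reactant concentrations. Only if both reproduce the infusion rate would I attribute that pace to the DTT-driven two-protein system.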